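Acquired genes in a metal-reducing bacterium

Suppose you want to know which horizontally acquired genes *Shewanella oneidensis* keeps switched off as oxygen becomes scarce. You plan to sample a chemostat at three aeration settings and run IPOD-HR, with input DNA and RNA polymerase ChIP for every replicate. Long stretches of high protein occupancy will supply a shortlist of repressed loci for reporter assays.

Quiet DNA can give either sign in IPOD-HR. In at least one *Vibrio cholerae* strain, some quiet, AT-rich regions overlapping H-NS sites score negative over long stretches, so a search for enrichment misses them. Whether *Shewanella* behaves similarly needs checking.

At each aeration setting, call positive and negative domains separately. Retain a negative domain if every replicate shows depletion before polymerase subtraction, good input coverage and little polymerase. It is then a candidate for silencing, although protein binding remains to be shown. Choose reporter loci from these candidates as well as the positive domains.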